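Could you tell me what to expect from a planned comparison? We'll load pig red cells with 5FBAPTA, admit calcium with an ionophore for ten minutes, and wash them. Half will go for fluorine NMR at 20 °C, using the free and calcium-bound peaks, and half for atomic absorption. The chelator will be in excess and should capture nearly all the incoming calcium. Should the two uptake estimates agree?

One of your methods counts calcium in any form, while the other counts it only through a particular signal. Selective methods fall short when some of the target loses the feature they recognise. There is an antibody, for example, that detects a modified DNA base well or hardly at all depending on the opposite strand, for reasons still unknown.

I'd therefore expect the NMR figure to be lower. In human red cells, about a third of the chelated calcium seems to sit in a protein-bound complex whose peak vanishes at 20 °C. That estimate is rough and pigs may differ, but you could easily misread such a gap as calcium that escaped the chelator.

To find out, wash the NMR portion in calcium-free saline, lyse it by freeze-thawing, and take relaxed spectra at both 20 and 37 °C. Look for a broad peak near 7.3 ppm in the warm spectrum, larger than in cells given no ionophore. If it's there, fit all three peaks and include it as calcium-bound, which should bring your estimates closer.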